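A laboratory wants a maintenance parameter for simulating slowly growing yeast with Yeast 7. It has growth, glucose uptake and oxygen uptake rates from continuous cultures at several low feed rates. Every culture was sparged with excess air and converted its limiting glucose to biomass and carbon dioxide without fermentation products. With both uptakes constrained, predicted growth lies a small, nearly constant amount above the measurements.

An excess confined to high glucose-to-oxygen ratios would suggest Yeast 7's aspartate transport loop through r_1117. These cultures respire fully and never enter that regime, so ordinary maintenance fitting applies. ATP supply q covers growth μ at cost a, plus maintenance m, giving μ = (q − m)/a. At roughly fixed supply, underestimating m therefore lifts every prediction about equally, as seen here. Raise m by approximately a times the mean excess, rerun all cultures and refine by least squares. Confirm that the slope is near one and the residuals show no trend.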